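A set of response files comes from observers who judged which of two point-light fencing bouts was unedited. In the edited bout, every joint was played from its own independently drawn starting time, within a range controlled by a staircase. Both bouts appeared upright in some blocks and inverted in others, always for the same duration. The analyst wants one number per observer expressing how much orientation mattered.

Write joint j's displayed position as x_j(t + d_j), where d_j is its offset. Two joints are then mistimed by d_i − d_j. If a limb shares one offset, this difference vanishes throughout it, the limb stays intact, and little inversion cost is expected even from observers who perceive biological motion.

Here the offsets are independent, each with variance v, so their difference has variance 2v even within a limb. The limbs are already disrupted, and the standard analysis applies. Fit the 75 percent correct threshold T for each orientation and report T(inverted)/T(upright).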